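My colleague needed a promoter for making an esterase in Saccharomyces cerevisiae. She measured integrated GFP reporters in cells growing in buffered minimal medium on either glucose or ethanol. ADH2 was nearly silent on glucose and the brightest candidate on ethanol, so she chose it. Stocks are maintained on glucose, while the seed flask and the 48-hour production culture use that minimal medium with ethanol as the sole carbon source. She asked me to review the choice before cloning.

Rejecting ADH2 because this is a two-day culture in minimal medium would discard a well-supported choice. The promoter can disappoint when brightness on ethanol is used to predict an unfed glucose batch, in which cells must start expressing after the sugar is exhausted. Cells living on the ethanol they have just made behave differently from cells grown on ethanol throughout.

Her production cells grow on ethanol from the seed flask onward. She therefore measured the reporter under the condition in which the esterase will be made, and there is no diauxic shift during production. The low signal on glucose is also useful, since it suggests little burden while stocks are maintained.

I told her to go ahead. She should replace GFP with the esterase gene, retain the locus and terminator, and run the planned culture beside a strain lacking the gene. Measuring growth and esterase activity through 48 hours will provide the ordinary confirmation that a bright reporter translates into useful enzyme. She has no need for another promoter screen.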